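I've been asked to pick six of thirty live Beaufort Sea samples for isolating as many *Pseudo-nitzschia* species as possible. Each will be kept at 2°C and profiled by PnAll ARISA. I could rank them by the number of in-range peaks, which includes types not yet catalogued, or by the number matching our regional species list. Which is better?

The first ranking treats anything that one probe detects as my target. Probes taken into new communities often catch other lineages and inflate the tally. The macrophage marker CD115 does this in the mouse abdomen, where apparent dendritic cells also carry it.

In Arctic water, PnAll commonly amplifies *Fragilariopsis oceanica*, and an uncatalogued peak could be another polar genus. I might spend weeks searching peak-rich bottles for species that they never held.

I'll use the list. After calibrating sizes against sequenced products, I'll exclude the *F. oceanica* peak at 190 bp and count confirmed species, with *P. seriata* counted once for 150 and 151 bp. Unidentified peaks will enter only an upper estimate, and I'll sequence them before letting them promote a bottle.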